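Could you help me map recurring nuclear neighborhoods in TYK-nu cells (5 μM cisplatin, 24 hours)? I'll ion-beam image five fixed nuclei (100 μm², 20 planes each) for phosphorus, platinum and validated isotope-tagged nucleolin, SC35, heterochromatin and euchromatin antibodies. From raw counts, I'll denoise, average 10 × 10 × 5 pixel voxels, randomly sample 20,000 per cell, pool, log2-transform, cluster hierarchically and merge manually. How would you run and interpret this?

Pooling works if differences between compartments exceed differences between cells. As rough estimates, nuclei stained and imaged together might differ by 1.2- to 1.5-fold, or 0.3 to 0.6 log2 units, whereas validated compartment markers often vary fivefold or more, exceeding two units. Cell offsets would need to be severalfold to dominate, so they are more likely to split minor subclusters than define the main ones.

Voxel supply depends on pixel size. At 512 × 512 pixels, each stack holds about 10,000 non-overlapping voxels, so drawing 20,000 would require sliding windows. These are fine for mapping, although they are not independent observations. Platinum counts may also be sparse. Averaging 500 pixels helps, but zeros still require a small pseudocount.

The workflow is reasonable. After log transformation, scale each channel across the pool and cluster on phosphorus and the antibodies, holding platinum out if its enrichment is to be tested. Before merging, check each cluster's spatial coherence and contribution from each nucleus, normalising per cell only if offsets appear. Expect shared nucleolar, speckle, heterochromatin and euchromatin neighborhoods, plus boundary classes that partly reflect averaging. Compare platinum among them within each nucleus, interpreting it as drug retained after fixation.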